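When a signal disappears, has the thing that carried it gone too? Consider myelin, the wrapping around nerve fibres. Once its fibre is lost, a fluorescent sheath can become bright pieces linked by faint membrane. Confocal microscopy can show those links as gaps, probably because they are too dim to register.

Or consider tetramers, probes that find T cells by their antigen receptors. In tumours, they can find fewer cells than a cytokine assay does, probably because impaired cells have too few receptors, or ones that bind too weakly. Both methods overlook what the condition has changed.

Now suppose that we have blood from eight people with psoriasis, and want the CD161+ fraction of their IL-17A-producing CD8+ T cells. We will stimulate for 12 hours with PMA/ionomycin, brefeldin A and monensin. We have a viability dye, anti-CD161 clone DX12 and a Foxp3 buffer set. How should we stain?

We too must recognise cells after disturbing them, when their label may have faded. Stimulation is our counterpart of the lost fibre or the tumour, and it sharply lowers surface CD161. A conventional stain would understate our fraction.

What neither example could tell you is that CD161 is apparently internalized, and that DX12 recovers at least part of the signal in permeabilized cells. So stain viability, CD3 and CD8 first. Fix, permeabilize and block Fc receptors. Then give DX12 and anti-IL-17A together, for 30 minutes at 4°C in permeabilization buffer, and wash twice.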